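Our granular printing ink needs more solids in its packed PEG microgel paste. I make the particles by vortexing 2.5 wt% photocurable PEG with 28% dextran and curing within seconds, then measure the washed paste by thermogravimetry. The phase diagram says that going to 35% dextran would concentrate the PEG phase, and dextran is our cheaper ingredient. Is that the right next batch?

Raise overall PEG instead. Vortexing apparently partly homogenizes the phases, so promptly cured paste tracks total PEG rather than the equilibrium phase concentration. Prepare 2.5, 3.8 and 5.2% PEG, keeping the mixtures well within the two-phase region and the dextran-rich phase in excess. Cure immediately, since long waits raise solids but can ruin yield. Measure identically swollen and packed pastes, fit solids = a + b × PEG, and interpolate. Evidence is limited, so make your proposed batch as a check. Expect similar solids to your current paste, although stiffness may change with the phase volume ratio.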